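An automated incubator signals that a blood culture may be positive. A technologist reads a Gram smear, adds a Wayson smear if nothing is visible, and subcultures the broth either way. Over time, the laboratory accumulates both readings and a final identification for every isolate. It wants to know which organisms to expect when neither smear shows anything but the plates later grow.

An isolate joins this set only by escaping twice. For one organism group, let G be the number seen on the original Gram reading, W the number seen only after Wayson, and M the number never seen.

The chance of escaping Gram is (W+M)/(G+W+M). The chance of then escaping Wayson is M/(W+M). Their product is the double-miss rate, d = M/(G+W+M).

If the group makes up a fraction p of all isolates, its share of double misses is therefore pd/Σ(pd), summing over groups.

This reduces to the ordinary isolate mix only if every group has the same d. In practice, d varies enough to overturn the ranking. Staphylococci seldom escape, whereas yeasts pass the first smear more often and then usually pass the second. For adult BACTEC bottles, provisionally expect about half of the doubly missed isolates to be yeasts, chiefly Candida albicans.

Support for that figure is narrow, so estimate both escape probabilities for each group from at least a year of your own unrevised readings.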